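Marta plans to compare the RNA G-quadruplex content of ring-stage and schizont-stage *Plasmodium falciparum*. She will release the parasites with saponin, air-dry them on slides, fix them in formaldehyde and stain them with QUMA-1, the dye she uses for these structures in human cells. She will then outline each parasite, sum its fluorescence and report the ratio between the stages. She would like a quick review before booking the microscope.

The ratio would not be an RNA measurement. In parasites prepared this way, much of the QUMA-1 signal looks nuclear and is DNase-sensitive, and RNase removes only part of it. Schizonts contain more DNA than rings, so they could be brighter without having more RNA quadruplexes. The evidence for this staining is limited and qualitative, and it offers no correction factor.

Marta needs three parallel fixed, permeabilised slides for each stage. She should incubate them for 1 h at 37°C, one with 0.12 U/µl DNase, one with 5 U RNase A plus 20 U RNase T1, and one in buffer alone. Three 5 min PBS washes follow, the last containing 1 µM QUMA-1 and 2 µg/ml DAPI, and then a rinse in RNase-free water. DAPI will locate the nuclei and confirm DNA digestion. All slides should be imaged at identical settings, with treatments compared within each stage.

The plan can go ahead once it compares only the signal that RNase removes and DNase spares, reported as candidate RNA quadruplex signal.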